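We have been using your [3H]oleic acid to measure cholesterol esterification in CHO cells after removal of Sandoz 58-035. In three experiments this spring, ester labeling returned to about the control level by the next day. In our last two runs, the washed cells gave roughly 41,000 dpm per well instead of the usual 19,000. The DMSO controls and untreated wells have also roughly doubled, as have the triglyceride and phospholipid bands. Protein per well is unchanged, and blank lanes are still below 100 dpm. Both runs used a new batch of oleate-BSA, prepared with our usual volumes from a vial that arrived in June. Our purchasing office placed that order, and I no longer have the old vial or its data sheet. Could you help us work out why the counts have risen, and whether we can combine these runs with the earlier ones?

Most likely, your new oleate-BSA contains about twice as much radioactivity per nmol of oleate. All the lipid bands and controls rose together while protein and blanks stayed put, which points to the labeling mix. The June vial may have a higher concentration in mCi/mL, so your usual volume would deliver more tritium. If you add unlabeled oleate, the stock's Ci/mmol matters little, because the carrier supplies nearly all the mass.

Ask purchasing for both order records and compare product numbers and concentrations. A lot number from the old packing slip should allow its certificate to be retrieved. Meanwhile, count triplicate 10 µL aliquots of the new mix and compare them with any spring input counts or leftover medium. Twice the dpm per µL would account for your result.

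If the input is unchanged, check the unlabeled oleate and BSA. Too little carrier raises the specific activity, while too little BSA increases unbound oleate and uptake. Remake the complex from fresh stocks with fatty acid-free BSA, and compare both batches on a few control wells. A changed counter protocol is less likely, and a sealed tritium standard will check that quickly.

You can probably combine the runs. Express each washed group as a percentage of its own DMSO control, and treat each experiment as one replicate, noting the batch change. Since your controls doubled too, all five runs appear to show the same recovery. Don't pool raw dpm, and only pool absolute rates if you can establish the specific activity of both mixes. If the oleate concentration or its ratio to BSA differed substantially, show the two sets separately or repeat once with the original formulation, since fatty acid supply affects esterification.

For future batches, add label by activity and count the medium in every run. Dividing band dpm by the mix's dpm per nmol of total oleate lets you report nmol per mg protein per hour, which is comparable across vials.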